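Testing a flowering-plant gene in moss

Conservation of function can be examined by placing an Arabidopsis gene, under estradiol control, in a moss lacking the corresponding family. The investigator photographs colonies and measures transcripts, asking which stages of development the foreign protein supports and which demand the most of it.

The customary tenfold dilution series can jump over whole stages, because XVE/LexA rescue may unfold entirely below 1 nM in twofold increments. Use solvent alone, then 0.02, 0.07, 0.2, 0.4, 0.6, 0.9, 5 and 1,000 nM estradiol. This range has narrow support and needs checking in each line. Some require 1,000 nM, so neither saturation nor failed complementation can be claimed without it. Any gain there in expression or rescue calls for titration across 1–1,000 nM. Assign thresholds from colony development, as RT-qPCR can miss low-dose differences and transcripts may saturate beneath the native family's sum.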